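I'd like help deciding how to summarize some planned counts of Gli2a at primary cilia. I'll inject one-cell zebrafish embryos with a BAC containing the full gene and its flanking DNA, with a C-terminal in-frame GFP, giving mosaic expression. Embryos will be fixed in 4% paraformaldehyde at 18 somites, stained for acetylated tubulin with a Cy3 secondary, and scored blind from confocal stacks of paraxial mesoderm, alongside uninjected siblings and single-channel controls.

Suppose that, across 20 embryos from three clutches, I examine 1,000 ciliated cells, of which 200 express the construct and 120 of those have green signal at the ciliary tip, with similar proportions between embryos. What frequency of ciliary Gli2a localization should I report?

I first need to settle which cells could have shown a signal. With mosaic expression, the 800 cells that don't express the construct say nothing about where Gli2a goes. Dividing 120 by 1,000 would give 12%, but that mixes delivery of the BAC with localization. The informative denominator is the 200 expressing cells.

Could GFP itself be taking the protein to cilia? Free GFP can diffuse into them, but it has no ciliary targeting signal and does not normally concentrate at the tip. It would need substantial targeting activity to explain 120 positive tips, whereas tip accumulation is characteristic of Gli proteins, so I consider that unlikely. I also wonder about Cy3 bleed-through or autofluorescence, but the single-channel controls and uninjected siblings address those, and bleed-through should follow the shaft.

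I would report that Gli2a-GFP was detected at the ciliary tip in 60% of expressing ciliated paraxial mesoderm cells at 18 somites (120 of 200 cells, from 20 embryos in three clutches). I would show the per-embryo proportions, state how expression was identified, and note separately that 20% of the ciliated cells examined expressed the construct.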